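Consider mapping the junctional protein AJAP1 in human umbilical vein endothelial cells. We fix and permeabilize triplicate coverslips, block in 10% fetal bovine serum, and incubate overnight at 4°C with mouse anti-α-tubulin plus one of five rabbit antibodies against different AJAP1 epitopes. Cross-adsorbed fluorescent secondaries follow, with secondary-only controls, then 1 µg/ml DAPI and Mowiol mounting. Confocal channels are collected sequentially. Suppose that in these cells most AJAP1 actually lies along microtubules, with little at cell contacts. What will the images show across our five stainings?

Each rabbit antibody will mark the places where its epitope is accessible, while the mouse antibody independently outlines the microtubules. If most AJAP1 lies along those tubules, the two channels should trace the same lines.

A filamentous pattern for a junctional protein might make us wonder whether an antibody is binding tubulin or another abundant cytoskeletal protein. With a single antibody, that would be a serious possibility, and a secondary-only control would not exclude it. Here, however, we have five antibodies against different epitopes. Cross-reactivity depends on the particular binding site, so it would tend to give one reagent its own additional pattern. For it to mislead us across the panel, several unrelated antibodies would each have to bind an unintended target strongly enough to overwhelm their AJAP1 signal, which is unlikely.

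The detection system should not manufacture overlap either. Cross-adsorbed secondaries keep the mouse and rabbit signals apart, sequential collection minimizes bleed-through, and the secondary-only coverslips reveal any background from those reagents. We should expect some variation in brightness and haze, since affinity and epitope accessibility after fixation differ among antibodies, but this will not relocate the protein.

Across the five stainings, we should therefore see essentially the same pattern: AJAP1 in continuous or finely beaded filaments, densest around the DAPI-stained nucleus and extending toward the cell margin. In merged images these will follow the α-tubulin network, most clearly in the thin periphery where individual microtubules can be distinguished. Cell contacts will show little signal, and the secondary-only controls should be nearly dark apart from their nuclei.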